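A voltage ladder is meant to measure how easily a fly has a seizure: the shocks increase until one occurs. But the lower rungs can apparently protect against the higher ones, possibly by draining synaptic vesicles, so some susceptible strains pass as resistant. More generally, a test that assumes a fresh subject can mislead after mild prior exposure.

Exercise

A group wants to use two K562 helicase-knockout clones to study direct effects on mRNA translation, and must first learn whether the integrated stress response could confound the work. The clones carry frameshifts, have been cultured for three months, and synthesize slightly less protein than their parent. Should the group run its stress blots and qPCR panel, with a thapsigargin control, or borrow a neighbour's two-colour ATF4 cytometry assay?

Solution

The clones are not fresh subjects. Three months of a small defect correspond to the lower rungs, and quiet markers to the absent seizure. Feedback may have reduced the visible response, leading the group to credit the helicase directly with changes caused by stress signalling. The likeness is one of pattern only, and although a ladder can be restarted in new flies, these clones cannot shed their past.

Choose cytometry. When activation is weak and long established, phospho-eIF2α, CHOP and ATF4 target transcripts may all show no change, and thapsigargin demonstrates sensitivity only to a strong response. Limited evidence indicates that ATF4 translation still gives it away.

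The assay should pair a red protein governed by ATF4's upstream open reading frames with GFP under a separate copy of the same promoter. On each of four days, divide each sample's median red/GFP by the vehicle-treated parental value. Treat the pathway as active if both clones repeatedly exceed 1, and move back toward it both with the inhibitor ISRIB (500 nM, 24 hours) and with re-expressed helicase.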